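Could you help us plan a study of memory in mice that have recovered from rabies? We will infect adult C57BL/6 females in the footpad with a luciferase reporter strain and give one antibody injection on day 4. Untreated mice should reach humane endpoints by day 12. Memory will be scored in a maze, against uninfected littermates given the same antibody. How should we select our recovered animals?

An effect of the antibody itself on behaviour would be the usual concern, but your littermates receive it too. I would think harder about defining recovery after a treatment that is given once and then fades. Anything that multiplies can be held down for a while without being removed, and during that interval suppression looks just like cure.

Your mice could have dark brain scans while virus continues replicating in the foot. Select them soon after day 12, and you might report the beginnings of encephalitis as a lasting memory deficit in survivors.

A single dose may only postpone rabies, even with normal immunity. Virus can rebound two to three weeks after dosing, and deaths can come more than two months after infection. Laboratories' results are mixed, so check this in a pilot. Include several dosing days and judge each separately, since earlier usually protects better but there is slight evidence of the reverse. Image foot, spine and brain throughout, treat rising brain signal as a warning, and allow at least three months before maze testing. Keep monitoring during testing, then run quantitative RT-PCR on the brains and report which of your recovered mice still carry viral RNA.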